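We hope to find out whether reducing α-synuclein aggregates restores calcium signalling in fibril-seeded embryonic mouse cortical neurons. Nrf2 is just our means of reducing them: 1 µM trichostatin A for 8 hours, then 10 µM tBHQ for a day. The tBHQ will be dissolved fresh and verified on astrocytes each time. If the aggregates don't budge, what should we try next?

A dead stock is the usual suspect, but fresh solution that works on astrocytes rules that out.

Consider instead whether your means of removing the burden could also add to it. An intervention that injures cells while rousing their defences can be fully active and still produce no net improvement.

At your dose, tBHQ begins to stress and kill cortical neurons. It can induce Nrf2 targets once trichostatin A has de-repressed the gene, yet α-synuclein stays about where it was, perhaps because the added oxidative stress drives aggregation. You would be recording calcium from injured cells without ever having tested your idea.

Try replacing it with CDDO-TFEA, which roughly halves aggregate staining after the same pretreatment. First establish that it is gentler in your cultures at the same level of Nrf2 activation. Expose astrocytes and pure neurons separately for 8 hours to 5, 50 and 250 nM, beside 1, 10 and 50 µM tBHQ. Plot the stress transcript Jun in neurons against the Nrf2 target Srxn1 in astrocytes, and count surviving neurons at 24–48 hours. Carry forward a dose that induces Srxn1 strongly with no Jun rise or cell loss, most likely 250 nM.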